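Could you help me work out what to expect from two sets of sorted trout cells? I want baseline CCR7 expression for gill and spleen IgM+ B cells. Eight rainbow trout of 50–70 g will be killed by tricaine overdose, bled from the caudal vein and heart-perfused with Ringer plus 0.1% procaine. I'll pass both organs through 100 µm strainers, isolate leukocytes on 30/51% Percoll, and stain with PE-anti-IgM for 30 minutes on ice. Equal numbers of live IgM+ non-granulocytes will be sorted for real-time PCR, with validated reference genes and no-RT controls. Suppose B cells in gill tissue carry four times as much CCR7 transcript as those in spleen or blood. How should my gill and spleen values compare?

Your PCR will report the average CCR7 transcript level in whichever IgM+ cells reach the tube, and the sorter cannot distinguish a tissue B cell from one left in a vessel. That deserves thought because gills are highly vascular and trout blood is rich in B cells. If your gill preparation contained only blood cells, it would match the spleen, and you would wrongly infer no difference.

We can size that effect from your assumption. If a fraction f of the sorted gill cells comes from blood, the gill-to-spleen ratio will be 4 minus 3f. Contamination of 10% gives 3.7, 25% gives about 3.3, and it takes two thirds to bring the ratio down to 2. Your procedure makes such heavy contamination unlikely. The fish are bled first, and the heart discharges through the ventral aorta straight into the gills, so they are the first and best-placed bed to be flushed. Procaine helps by limiting vessel constriction. Pale filaments will show that the perfusion worked, and any arches that stay red are best left out. The spleen will clear less well, but this hardly matters because its B cells and those in blood have the same CCR7 level in your scenario.

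Anti-IgM could also stimulate the B cell receptor and alter CCR7 transcription. However, 30 minutes on ice allows very little signalling or RNA turnover, and both tissues receive the same treatment. If the cells stay cold and are lysed promptly after sorting, this should not create or erase a fourfold difference.

You should see gill values about four times the spleen values, or roughly two cycles earlier after normalization with efficient PCR. A little residual blood may bring that to between threefold and fourfold, but the gill should remain clearly higher, and the plan is suitable as it stands.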